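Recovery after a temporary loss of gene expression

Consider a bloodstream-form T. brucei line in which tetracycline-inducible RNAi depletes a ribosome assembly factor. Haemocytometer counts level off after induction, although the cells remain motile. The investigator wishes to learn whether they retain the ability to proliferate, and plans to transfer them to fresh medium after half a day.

First establish the minimum fully arresting dose of doxycycline. Test roughly threefold steps on either side of 300 pg/ml, and select the lowest that consistently reproduces full induction. Routine induction with 1 µg/ml tetracycline risks leaving enough drug after washing to prolong silencing and conceal recovery. Although doxycycline is more potent, at such low concentrations it can be removed adequately. Tetracycline requires about 2 ng/ml and is reported to be more variable. Evidence for these values is limited to one VSG line, so every new clone or target needs its own titration.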